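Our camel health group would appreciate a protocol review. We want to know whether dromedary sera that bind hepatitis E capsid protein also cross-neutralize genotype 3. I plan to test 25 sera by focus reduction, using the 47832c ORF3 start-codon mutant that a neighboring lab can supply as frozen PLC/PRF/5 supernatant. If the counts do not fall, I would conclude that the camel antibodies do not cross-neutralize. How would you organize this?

The producer line is what catches my eye. PLC/PRF/5 cells shed this knockout in a quasi-envelope that conceals the capsid, making neutralizing rabbit and wild boar sera look negative. Assume the same for camel sera: unchanged counts with untreated virus would tell you nothing about cross-neutralization.

Thaw the supernatant, clarify it for 7 minutes at 3,220 × g, and reserve some untreated. Most importantly, dissolve the membrane by adding 10% (w/v) aqueous sodium deoxycholate to 1% and incubating at 37°C for 2 hours. Recover the still-infectious capsids on a 50,000 molecular weight cutoff polyethersulfone ultrafilter, spun for 10 minutes at 3,320 × g. These conditions are a workable starting point.

Choose the inoculum from the treated stock's infectious titer, because knockout RNA copies carry less infectivity than wild-type ones. Mix it with fourfold dilutions of the camel sera, with a known neutralizing rabbit serum and a negative camel serum as controls. Judge cross-neutralization from each serum's 50% endpoint against the stripped virus.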